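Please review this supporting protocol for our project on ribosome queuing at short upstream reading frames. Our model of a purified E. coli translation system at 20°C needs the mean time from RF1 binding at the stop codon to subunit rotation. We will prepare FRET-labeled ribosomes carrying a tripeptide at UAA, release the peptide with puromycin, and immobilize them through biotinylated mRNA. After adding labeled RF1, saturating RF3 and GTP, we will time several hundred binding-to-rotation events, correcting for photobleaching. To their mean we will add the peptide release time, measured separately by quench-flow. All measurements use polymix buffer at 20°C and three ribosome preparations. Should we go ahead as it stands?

Your FRET signal reports the relative orientation of the subunits, whatever caused it, so the interval is meaningful only if rotation marks the same step as in normal termination. There, peptidyl-tRNA in the P site holds the ribosome mostly nonrotated until RF1 releases the peptide, after which RF3 promotes rotation.

Photobleaching could hide slow events, but you correct for it. Matched buffer and temperature make the two instruments reasonably comparable, and several hundred events across three preparations should give adequate precision.

Puromycin is harder to dismiss. It leaves deacylated tRNA in the P site before RF1 arrives, and such ribosomes rotate back and forth spontaneously. Saturating RF3 with GTP can also drive their rotation without RF1. Some RF1 molecules will therefore meet ribosomes that are already rotated, and the interval will include a return to the nonrotated state. Others may bind just before a rotation that would have happened anyway. Both give convincing binding-to-rotation traces. RF1 does stabilize the nonrotated state, so you could select events that begin there, but that would not show that they reproduce the state immediately after hydrolysis.

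Adding the quench-flow time does not repair this. The sum assumes consecutive, nonoverlapping intervals, yet both measurements may include RF1 accommodation, and RF3 may normally bind while the peptide is still attached. The errors could run in either direction, and replication would not reveal them.

I would change the protocol, because it risks giving a precise mean for a different pathway from the one you model. Omit puromycin, deliver labeled RF1, RF3 and GTP to ribosomes still carrying the tripeptide, and time binding to rotation directly, keeping your bleaching correction. That interval already contains peptide release, so the quench-flow time should not be added.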